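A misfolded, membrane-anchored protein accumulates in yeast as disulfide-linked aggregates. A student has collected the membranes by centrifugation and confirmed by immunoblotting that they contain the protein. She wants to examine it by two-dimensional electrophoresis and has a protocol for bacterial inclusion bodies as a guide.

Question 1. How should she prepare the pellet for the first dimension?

Answer: Skip washing, or wash without detergent, and dissolve the membranes directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT.

Question 2. Why should she omit the usual Triton X-100 wash?

Answer: Triton can enlarge membrane-embedded aggregates until this buffer no longer dissolves them. Most of her protein could then pellet during clarification.

Question 3. The evidence is limited, so how can she check her own sample?

Answer: She should boil the final pellet in SDS with DTT, then immunoblot equal proportions of pellet and supernatant.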